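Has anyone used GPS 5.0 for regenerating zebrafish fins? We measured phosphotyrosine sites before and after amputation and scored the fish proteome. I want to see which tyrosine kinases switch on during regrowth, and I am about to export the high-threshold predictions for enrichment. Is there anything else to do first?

Compare thresholds first. In humans, stricter GPS 5.0 tyrosine cutoffs make even distantly related kinases' substrate sets more alike, possibly because top scores converge on well-studied sites. Zebrafish may differ, so measure it.

Using known phosphotyrosines, build sets at the 15%, 9% and 4% false-positive rates. Divide each pair's intersection size by its union size, and count kinases reaching about 0.5 with any partner. Take the cutoff with the lowest count and adequate coverage, even if it is the loosest. Interpret kinases that still overlap strongly as one group.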